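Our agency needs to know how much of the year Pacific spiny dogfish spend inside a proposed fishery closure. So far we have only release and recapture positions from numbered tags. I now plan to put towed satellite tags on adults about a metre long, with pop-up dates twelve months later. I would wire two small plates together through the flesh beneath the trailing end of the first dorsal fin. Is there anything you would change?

I would anchor the leading wire in the cartilage at the first dorsal spine's base. In the closely related spurdog, wires held only by muscle can migrate out after roughly six or seven months, which would cost you entire seasons.

This placement is untested in your species, so establish the cartilage's position and a safe depth on a carcass of equal size. Shift both plates forward, pass the front needle crosswise through that firm base, missing the hard spine and vertebrae, and put the second through muscle behind it. Recover early pop-ups, because attached plates and harness suggest pull-through.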